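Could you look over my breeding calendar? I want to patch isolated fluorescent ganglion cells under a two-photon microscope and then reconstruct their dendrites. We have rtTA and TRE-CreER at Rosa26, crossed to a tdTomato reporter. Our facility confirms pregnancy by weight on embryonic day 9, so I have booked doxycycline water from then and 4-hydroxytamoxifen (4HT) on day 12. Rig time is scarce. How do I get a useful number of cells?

Most people would keep that calendar and raise 4HT until cells appeared. You could get blank retinas at every dose, because an unused Tet promoter can lose inducibility after about E5, probably through epigenetic silencing. Check plugs daily and give every plugged female doxycycline from E3, without waiting for weight gain. Avoid starting at conception, which permits some recombination without 4HT. Pilot 1 mg/mL in water through E13, keep the E12 injection, and vary only its dose. Check labeling with your reporter, including doxycycline-only controls, before booking the rig.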